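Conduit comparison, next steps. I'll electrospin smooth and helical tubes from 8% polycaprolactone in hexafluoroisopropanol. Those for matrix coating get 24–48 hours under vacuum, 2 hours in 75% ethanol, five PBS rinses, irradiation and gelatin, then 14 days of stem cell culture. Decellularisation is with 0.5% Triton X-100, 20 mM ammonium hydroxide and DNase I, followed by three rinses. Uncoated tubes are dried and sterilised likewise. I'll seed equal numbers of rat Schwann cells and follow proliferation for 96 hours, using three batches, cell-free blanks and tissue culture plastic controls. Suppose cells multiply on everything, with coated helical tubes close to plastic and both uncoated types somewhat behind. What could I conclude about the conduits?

Hexafluoroisopropanol is cytotoxic and can linger in electrospun fibres, and the coated tubes get an extra two weeks of soaking during culture. If the uncoated tubes still released enough solvent to slow growth, coating could look beneficial merely because those tubes were cleaner.

That would require a substantial amount to survive the shared preparation. The solvent boils at about 58 °C, and most evaporates during spinning. Polycaprolactone is well above its glass transition at room temperature, so small molecules escape fairly readily from such thin fibres. Both groups then get one to two days under vacuum, two hours in aqueous ethanol and five rinses, and the solvent mixes freely with those liquids. An inhibitory dose is very unlikely to remain.

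Triton and ammonium hydroxide touch only the coated tubes. Both are water soluble and are diluted at each rinse, and any carryover would hold back the coated group, so it could not create their advantage. Growth close to plastic on the coated helical tubes also argues against meaningful carryover. Processing residues are therefore not a credible explanation for this ranking.

I could conclude that all the conduits support rat Schwann cell proliferation over 96 hours, and that the coated helical tubes perform nearly as well as tissue culture plastic and better than either uncoated type, provided the gap is consistent across the three batches. The blanks account for background signal from the materials. A modest lag on bare polycaprolactone is what I would expect from a hydrophobic surface with few attachment sites.

Since both uncoated shapes lag, the advantage of coated over uncoated helical tubes points to the gelatin and cell-derived matrix coating. Any added effect of shape can be read from the smooth and helical pair with the same coating. The coated helical conduits are cytocompatible and ready for migration and neurite guidance assays.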